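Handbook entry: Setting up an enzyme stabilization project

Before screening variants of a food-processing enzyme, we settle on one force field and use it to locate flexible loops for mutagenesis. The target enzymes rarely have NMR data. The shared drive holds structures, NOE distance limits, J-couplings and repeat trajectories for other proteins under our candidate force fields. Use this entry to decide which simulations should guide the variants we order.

The loops you select depend on the force field. Winning on one reference protein says little about your enzyme, because protein-to-protein variation can outweigh the force-field effect.

1. Assemble dozens of varied, ligand-free monomers, each with at least three runs per candidate under matching conditions and windows. Extra repeats cannot replace extra proteins. Record the force field used to refine each structure, since it may have an advantage.

2. Merge equal-length repeats before scoring, because NOEs describe an ensemble and separate scoring inflates violations. For every restraint, R = [mean(r^−p)]^(−1/p), with r the run's distance averaged using the same p. Take p = 3 up to about the tumbling time, p = 6 far beyond it, and both when uncertain.

3. Compute v = max(0, R − upper bound), and divide the sum by the total restraint count. Apply pseudoatom corrections once, since doubling them hides violations. Retain individual run scores to spot instability.

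4. Examine the biggest violations, because one misassigned residue can change the winner. Make justified corrections for all candidates and record both versions.

5. Measure departures from experiment in J-couplings, backbone and native hydrogen bonds, polar and nonpolar surface area, radius of gyration, secondary structure and size-normalized RMSD. Improving one often worsens another. Keep structural values per run.

6. Fit a mixed-effects model for each metric, with force field fixed and protein and nested replicate random, so that repeats do not count as independent proteins. Merged scores need no replicate term. Power-transform metrics with non-Gaussian residuals. Compare maximum-likelihood fits with and without force field by likelihood ratio, then test pairs with false discovery rate control.

7. Refit without each protein and each repeat, since one unfolding molecule can create a lead. Record effect sizes and disagreements among metrics.

If no candidate consistently leads, favor loops that are flexible under all the plausible ones.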